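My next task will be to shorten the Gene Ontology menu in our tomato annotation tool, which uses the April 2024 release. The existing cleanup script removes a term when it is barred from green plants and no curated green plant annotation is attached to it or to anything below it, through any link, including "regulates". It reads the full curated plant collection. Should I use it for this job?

I remember that wholesale removal of plant-barred branches from this release wipes out some curated annotations, such as epidermal cell fate specification on Arabidopsis root genes. That requires deleting a term with a plant annotation on or beneath it. Our script only removes terms that have neither, and it draws on all green plants and every link type. The root term and its ancestors therefore stay, as does every other curated plant term. A separate comparison would just repeat the script's own condition. I will run it and publish the shorter menu.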